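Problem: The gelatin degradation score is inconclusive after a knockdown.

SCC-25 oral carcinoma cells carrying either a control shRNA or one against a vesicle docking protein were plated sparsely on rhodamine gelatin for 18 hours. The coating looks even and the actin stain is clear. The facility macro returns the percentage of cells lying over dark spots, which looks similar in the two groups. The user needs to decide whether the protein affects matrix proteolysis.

Rescore the images with spots beneath cells and spots between cells as separate measurements. The macro ignores gelatin digested by secreted, vesicle-borne protease, which may respond far more strongly to a trafficking defect. Switching to total degradation per cell would blur the two sources together.

Outline cells by thresholding actin and filling holes, then tally spots without knowing the group. Keep the existing percentage, and add two values: spots within outlines divided by the number of degrading cells, and spots beyond outlines divided by the area that cells do not cover. Compare at least three independent platings of equal density and duration.

Take the background from gelatin incubated without cells, as gaps on a seeded coverslip may hold real degradation. If distant counts stay at background, use the under-cell values alone.

If distant counts differ, record time-lapse movies on the same rhodamine gelatin to check for migration trails. Similar speeds argue against a difference in travel but do not exclude footprints. Attribute the change to secretion only after testing conditioned medium and vesicles and depleting the suspected protease.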